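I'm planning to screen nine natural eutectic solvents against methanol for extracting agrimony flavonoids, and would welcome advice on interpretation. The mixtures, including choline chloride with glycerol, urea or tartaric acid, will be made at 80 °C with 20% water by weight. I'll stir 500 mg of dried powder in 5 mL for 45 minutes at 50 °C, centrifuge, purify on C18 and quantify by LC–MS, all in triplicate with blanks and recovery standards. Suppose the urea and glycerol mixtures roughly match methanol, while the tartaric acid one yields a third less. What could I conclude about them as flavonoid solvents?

Extraction depends on solvent penetrating the powder and dissolved flavonoids diffusing out, so yield reflects both solubility and viscosity. Eutectic mixtures can be syrupy enough to slow this, but 20% water and 50 °C thin them greatly, and any remaining drag could only count against the two that match methanol. The tartaric mixture will probably stay the thickest, which may contribute to its shortfall, but that is a real drawback in an extraction solvent.

With comparable recoveries and tight triplicates, you could conclude that the urea and glycerol mixtures are workable replacements for methanol, while the tartaric one is about a third less effective under these conditions. Take the first two forward.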